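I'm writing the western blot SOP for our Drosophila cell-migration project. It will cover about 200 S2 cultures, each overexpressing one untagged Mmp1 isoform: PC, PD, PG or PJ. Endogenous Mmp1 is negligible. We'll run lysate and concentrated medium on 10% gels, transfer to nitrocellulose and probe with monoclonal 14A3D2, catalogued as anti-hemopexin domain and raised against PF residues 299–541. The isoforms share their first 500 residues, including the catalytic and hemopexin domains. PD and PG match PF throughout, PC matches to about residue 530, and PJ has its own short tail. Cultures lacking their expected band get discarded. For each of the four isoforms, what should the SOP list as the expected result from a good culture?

A blank lane will cost us a culture, so we need to know whether good protein could ever give one. Mmp1 enters the secretory pathway, loses its signal peptide and may later lose its prodomain. Depending on its tail, it could stay with the cells or reach the medium, but we are sampling both. At roughly 50–65 kDa it should be retained by an ordinary 10 kDa concentrator, resolve on a 10% gel and transfer well. Processing and glycosylation may shift the band, which only argues against specifying an exact size.

Once it is on the membrane, everything depends on one epitope. The catalogue says hemopexin domain, and all four isoforms have that, so it is tempting to list four positives. But the immunogen ran to residue 541, while the shared sequence stops at 500. The label could simply describe the fragment injected, and nothing we have maps the binding site within it.

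If the antibody binds between 299 and 500, we see all four. If it binds between about 500 and 530, we lose PJ, and beyond that we probably lose PC too. The variable stretch is only a sixth of the immunogen, but exposed tails can make good linear epitopes, so we cannot dismiss it on length. PD and PG contain the whole immunogen and are covered either way.

Would we notice the mistake? The proteins are untagged and endogenous Mmp1 is negligible, so an unrecognised isoform would look exactly like failed expression. A strong PD control would reassure us while we discarded every good PJ culture.

List PD and PG as positive, near 50–65 kDa in lysate, medium or both; we can be confident of those. List PC and PJ as "14A3D2 recognition unestablished; a blank is not grounds for discard." Both may well react, but missing the epitope is a real risk, especially for PJ. Score those two with an antibody against the shared catalytic domain, expecting a band of broadly similar size.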